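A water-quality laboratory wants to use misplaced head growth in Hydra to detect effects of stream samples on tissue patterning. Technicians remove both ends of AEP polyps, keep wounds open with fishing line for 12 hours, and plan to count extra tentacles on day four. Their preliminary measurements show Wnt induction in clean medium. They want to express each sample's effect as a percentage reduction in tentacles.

The reduction is 100 × (1 − T/C), where T and C are mean ectopic tentacle counts in sample and clean medium. It is meaningful only if C is well above zero, which requires three things.

First, a wound must start the response. Twelve hours of impalement raises Wnt expression in AEP, Basel and 105 alike, so qPCR verifies only this condition.

Second, the strain must convert that response into a head. Basel and 105 do, whereas AEP leaves C near zero. It follows that the laboratory should switch to Basel.

Third, inhibition must be lifted. Hence head and foot come off immediately before transverse impalement. With lengthwise threading, the oral wound probably restores inhibition first, so the oral half must also come off at 12 hours.

Failure of any condition collapses C, however clean the water. Estimate it in a pilot, with impaled intact animals as negatives, before testing samples. Include AEP beside Basel, because the strain evidence is sparse and covers only transverse wounds.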